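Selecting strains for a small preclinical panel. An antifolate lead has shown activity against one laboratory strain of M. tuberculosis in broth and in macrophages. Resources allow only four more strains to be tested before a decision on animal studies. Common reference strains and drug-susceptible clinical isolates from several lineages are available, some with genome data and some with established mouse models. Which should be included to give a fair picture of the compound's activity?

Assuming your first strain was H37Rv, I'd choose Erdman, HN878, a lineage 1 clinical isolate and a lineage 3 clinical isolate. Erdman (lineage 4) and HN878 (lineage 2) both have established mouse models, and the other two complete the four major lineages. Pick sequenced, low-passage, drug-susceptible isolates that grow reliably. If you started with Erdman, give its place to H37Rv. If West Africa is a priority, consider lineage 6 in place of lineage 3, allowing for slower growth.

I'd leave out CDC1551, although it looks an obvious choice. It has a truncated metH, which encodes the B12-dependent methionine synthase, and B12 represses its alternative enzyme, MetE. It is unusually sensitive to sulfonamides when B12 is available, including in macrophages, so it could look ordinary in broth and then flatter an antifolate in cells or animals. It is more useful later for mechanism work.

Before committing, check the candidates' genomes for disruptive changes in metH, metE, thyA, folC, ribD, dfrA and your presumed target. Look at read coverage too, since SNP lists miss deletions. Keep variants typical of a lineage, but avoid rare oddities in such a small panel.

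Run all four alongside the original strain in three independent experiments, using log-phase inocula and one medium lot. Include PAS or sulfamethoxazole as a pathway comparator and rifampicin as an unrelated control. Avoid added PABA and methionine, which can mask activity, and compare MICs with and without B12 at about 10 µg/mL. Then measure CFU in macrophages, including a day zero count to distinguish killing from stasis.

I'd proceed if MICs fall within about fourfold and intracellular activity holds at exposures achievable in mice. Use a strain with typical sensitivity for the animal study, and explain any resistant outlier first.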